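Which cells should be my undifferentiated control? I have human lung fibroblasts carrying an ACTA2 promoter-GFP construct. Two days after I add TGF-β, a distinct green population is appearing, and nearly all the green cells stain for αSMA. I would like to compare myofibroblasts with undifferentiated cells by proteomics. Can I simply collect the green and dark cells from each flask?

Stain the dark cells first. While αSMA is switching on, a reporter can trail the protein, leaving most myofibroblasts dark even when the green cells are genuine. This can happen in freshly infarcted mouse hearts, but your construct needs its own check. Co-stain GFP and αSMA on day two, and count the fraction of αSMA-positive cells that are green and of dark cells that contain αSMA. Aim for above 90% and below 10%, respectively. Otherwise, sort on αSMA antibody with fixation-compatible proteomics, or validate a later day. Tighter gates cannot reveal cells lacking GFP.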